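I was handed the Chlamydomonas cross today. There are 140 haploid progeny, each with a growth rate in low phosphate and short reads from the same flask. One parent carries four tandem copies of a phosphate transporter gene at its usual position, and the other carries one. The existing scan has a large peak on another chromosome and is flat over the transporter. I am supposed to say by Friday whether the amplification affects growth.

These genotypes arise from SNPs passed down beside the array, which record the parent of origin even if the repeats have since shrunk or grown. My flat scan could therefore conceal a dosage effect.

I need a count for every flask, so I'll divide mean deduplicated depth over the repeat by depth over single-copy flanks. Plotting counts by haplotype will tell me whether they changed. Then I'll regress growth on copies within each major-peak genotype, since only one might respond. I'll call the amplification unimportant only if both confidence intervals exclude a meaningful effect.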